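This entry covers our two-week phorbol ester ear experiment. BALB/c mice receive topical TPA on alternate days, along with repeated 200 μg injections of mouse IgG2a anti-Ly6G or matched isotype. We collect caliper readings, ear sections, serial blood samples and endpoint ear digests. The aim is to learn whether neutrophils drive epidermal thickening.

1. Count neutrophils and monocytes per microliter and per ear, because percentages shift whenever neutrophils vanish. Gate without Ly6G, which dosing masks.
2. Look for gains over inflamed isotype controls. Complete depletion can come with extra monocytes, which might hide or mimic an effect, although their influence on thickness is unproven.
3. If monocytes increase, rerun with rat 1A8 and its own isotype. Recount both populations, since it depletes less well and may not spare monocytes.
4. Interpret thickness once a regimen lowers ear neutrophils substantially with monocytes steady, so that the two explanations are separated.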